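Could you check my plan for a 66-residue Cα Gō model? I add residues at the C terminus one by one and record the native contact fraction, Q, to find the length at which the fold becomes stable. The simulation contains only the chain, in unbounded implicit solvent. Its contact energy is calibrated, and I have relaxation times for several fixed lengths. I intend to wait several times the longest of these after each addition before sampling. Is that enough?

Yes, go ahead. Rapid growth can inflate Q when a chain is confined in a ribosome tunnel, apparently because residues enter faster than earlier ones diffuse out. Your chain grows in open solvent, so it has no passage to clear and needs no allowance for that transport. Conformational relaxation is the right basis for your interval. Wait as planned, sample Q at each length, and average over independent trajectories. As usual, confirm that Q has stopped drifting near the folding transition, where relaxation may be slowest, and then read off the onset length.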